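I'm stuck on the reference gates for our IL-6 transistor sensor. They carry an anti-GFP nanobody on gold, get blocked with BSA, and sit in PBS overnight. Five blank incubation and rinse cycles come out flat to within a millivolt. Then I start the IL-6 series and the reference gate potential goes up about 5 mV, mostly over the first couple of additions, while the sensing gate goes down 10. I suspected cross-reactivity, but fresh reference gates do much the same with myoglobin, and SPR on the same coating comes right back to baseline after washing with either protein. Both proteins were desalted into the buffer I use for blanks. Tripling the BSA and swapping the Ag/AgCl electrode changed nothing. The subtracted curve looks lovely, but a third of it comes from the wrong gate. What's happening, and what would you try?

My best bet is that protein contact itself shifts the reference potential. BSA-blocked nanobody gates can do this even when the protein rinses away, so SPR would miss it and buffer blanks wouldn't trigger it. The mechanism is uncertain: the coating may rearrange or exchange loosely held BSA. Less likely, traces of protein are filling bare gold exposed during overnight storage.

I'd try these in order:

1. After blocking, store both gates overnight at 4 °C in 10 nM lysozyme in 1× PBS to settle the surface. Rinse with PBS, run a 15-minute blank, then rinse and take your baseline as usual.
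2. Run myoglobin and IL-6 on three conditioned and three untreated pairs, since the recipe may not suit every coating. Conditioned references should stay within blank variability while the sensing gates still respond to IL-6.
3. If lysozyme fails or interferes, condition with myoglobin at your highest IL-6 concentration or above, starting around 1 µg/mL. Repeat your normal incubation and rinse until two successive readings agree within 1 mV, then take a new baseline.
4. If the rise persists, include 0.1% BSA in the storage buffer, blanks and standards, so IL-6 barely changes the total protein.
5. Failing that, backfill with a short PEG thiol after attaching the nanobody, and omit the BSA block. This covers bare gold and removes the exchangeable layer.

Your subtraction is legitimate only if the sensing gate hides the same 5 mV rise, and different nanobody coatings needn't shift alike. If it does, conditioning should bring its response to about −15 mV. If it stays at −10 mV with a flat reference, subtraction was inflating the signal. Until you know, keep both raw traces and hold off quoting a detection limit, because the lowest points are most affected.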